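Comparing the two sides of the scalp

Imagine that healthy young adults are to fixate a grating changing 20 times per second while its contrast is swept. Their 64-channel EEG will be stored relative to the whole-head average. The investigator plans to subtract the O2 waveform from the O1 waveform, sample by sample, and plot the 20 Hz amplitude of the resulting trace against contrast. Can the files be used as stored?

The reference matters when sweep thresholds are read from one electrode's z-scores. There, the mean of O1, O2, Oz, POz and Iz gives higher z-scores and better within-session repeatability than the whole-head average.

This investigator, however, is measuring the difference between two waveforms. For any shared reference R,

(O1 − R) − (O2 − R) = O1 − O2.

The reference vanishes before the amplitude is calculated, so changing it would produce an identical plot. Keep the whole-head average, subtract the waveforms, and take the 20 Hz amplitude at each contrast.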